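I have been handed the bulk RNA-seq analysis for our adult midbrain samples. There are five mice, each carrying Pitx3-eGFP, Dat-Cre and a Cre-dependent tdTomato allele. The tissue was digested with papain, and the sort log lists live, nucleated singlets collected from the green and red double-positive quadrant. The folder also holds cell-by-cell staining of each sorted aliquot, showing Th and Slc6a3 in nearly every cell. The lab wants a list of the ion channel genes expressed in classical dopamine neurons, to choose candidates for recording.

My first question is whether I can read these pools as dopamine neurons, since I cannot remove cells from a bulk library.

That reading fails when Pitx3-eGFP alone decides what gets collected. The reporter also marks neurons with little dopamine transporter, about half of which are not dopaminergic. Adult dissociation and sorting can turn that small minority into half the tube or more, possibly because long-projecting dopamine neurons survive poorly. With a green-only sort, I would need another identity criterion and a comparison with sections.

These cells also had to be red, however. Dat-Cre labelling largely spares the unwanted neurons, and the aliquots confirm that the gate worked in our hands. The pools contain the population we are asking about, so I will run the ordinary analysis.

1. I will check read quality, trim adapters where needed, and align to the mouse genome.

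2. I will count reads per gene and inspect mapping rate, library complexity and gene body coverage for each sample.

3. I will normalise for depth and look at agreement among the five libraries, treating each mouse as one replicate.

4. I will set an expression threshold before looking at the channel genes, then list those that pass it consistently across animals.

5. I will rank the candidates by abundance, allowing for transcript length if the library chemistry calls for it, and show the spread between mice.

6. I will describe the samples as sorted Pitx3-eGFP and Dat-Cre double-positive neurons, noting that this selection largely omits Th-positive, Dat-low subtypes.

That omission suits a project on classical dopamine neurons, and nobody is asking me to estimate subtype abundances. I have no reason to request another sort or single-cell sequencing. I can start the alignment today.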